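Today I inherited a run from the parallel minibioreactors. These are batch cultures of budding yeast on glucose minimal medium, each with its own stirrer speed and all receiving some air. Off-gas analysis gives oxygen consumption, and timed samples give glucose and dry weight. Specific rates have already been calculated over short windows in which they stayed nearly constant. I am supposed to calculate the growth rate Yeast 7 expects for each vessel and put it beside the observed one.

Batch operation changes how the rates were obtained, but the network receiving them is the same. Glucose alone would give me a straight line that misses fermentation, so I need oxygen too. Even then, Yeast 7 can inflate growth through a loop using r_1117, a mitochondrial aspartate transport reaction without known literature support. The loop probably supplies energy without respiration, so I expect trouble wherever glucose uptake is high relative to oxygen uptake.

First, I will fix r_1714 to each vessel's glucose uptake and r_1992 to its oxygen uptake, both negative and in mmol per gram dry weight per hour.

Next comes the essential edit, applied to every vessel: `model.reactions.get_by_id("r_1117").bounds = (0, 0)`. The genuine aspartate-glutamate exchanger stays open.

I will maximize growth with and without the edit, then plot predicted minus observed growth against the glucose-to-oxygen uptake ratio. The excess should shrink at high ratios while sound predictions barely move. That plot is my check that the correction helps these batches.

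If an excess survives, I will take the worst vessel, hold growth at its computed optimum, and minimize the sum of absolute fluxes. This clears away idle cycling, so any remaining loop probably supports growth. I will look for internal fluxes far above glucose uptake and for unusually large exchanges. Then I will compare each loop reaction with its protein's documented function, block unsupported ones individually, and rerun all vessels after each change.

Only afterward will I consider ATP maintenance or rescaling. Neither repairs a faulty network, and both would shift predictions that were already right. I will report slope and residuals alongside correlation, which cannot detect errors of scale.

If someone adds a nitrogen-sparged vessel, it will need separate validation. The correction is untested anaerobically, and the model may not grow on minimal medium there.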